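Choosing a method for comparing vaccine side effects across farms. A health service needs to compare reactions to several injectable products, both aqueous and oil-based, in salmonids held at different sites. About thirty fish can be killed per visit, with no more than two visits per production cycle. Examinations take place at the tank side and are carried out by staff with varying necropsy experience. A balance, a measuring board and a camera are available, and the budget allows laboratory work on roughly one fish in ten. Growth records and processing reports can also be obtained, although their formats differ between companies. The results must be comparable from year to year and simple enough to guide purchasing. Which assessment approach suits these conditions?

I would use Speilberg scoring of abdominal adhesions (0 to 6), with a separate melanin score (0 to 3), a yes or no for distension or fluid, weight and length. It is quick, needs no laboratory and is widely understood by vaccine suppliers. Speilberg alone can flatter aqueous products, since it ignores fluid and counts pigment only at grades 5 and 6, yet trout can develop both without adhesions. Record melanin on the viscera and abdominal wall separately, since the latter drives downgrading.

Examine thirty randomly netted fish per visit, ideally from one product and several tanks, at about three to six months after vaccination and again near harvest. Ask farms to report any earlier swelling. Match the first visits by degree-days, and record species, batch, dose and size at vaccination. Each product needs to appear at several sites, or you cannot separate vaccine effects from farm effects.

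Scorer variation is your main weakness, so give everyone the same photographic guide, hold a joint session annually and conceal the product's identity. Photograph every opened fish with a label so that one person can rescore a sample.

Spend the laboratory budget on histology of three fish per visit, two random and the worst affected, fixing injection site, pyloric caeca, liver, spleen and kidney in buffered formalin. This matters particularly for aqueous products, which can cause reactions without adhesions.

For purchasing, report the percentage scoring 3 or more for Speilberg and the percentages with fillet melanin, visceral melanin and fluid, by product and site, alongside evidence of protection. Use company growth and processing records only as support, unless you can agree common definitions.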